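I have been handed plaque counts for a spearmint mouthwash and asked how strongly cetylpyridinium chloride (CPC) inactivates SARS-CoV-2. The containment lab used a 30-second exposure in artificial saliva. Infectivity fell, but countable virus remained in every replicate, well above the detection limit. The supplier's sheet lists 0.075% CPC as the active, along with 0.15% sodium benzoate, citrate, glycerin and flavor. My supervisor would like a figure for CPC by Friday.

These counts describe the mouthwash. I doubt the other ingredients kill much virus, but I also have to ask whether they hold CPC back. Benzoate can, possibly by drawing it into micelles and leaving less free to attack the envelope. Survival could differ by orders of magnitude, and neither close replicates nor a generous assay range would warn me.

First, I will screen the whole formula, flavor included, for aromatic or hydrophobic anions. Using mM = 10,000 × percent (w/v) / molecular weight, CPC (340) comes to 2.2 mM and sodium benzoate (144) to 10.4 mM. That nearly fivefold excess makes benzoate my leading suspect, well ahead of citrate.

Second, and most important, I will request 0.075% CPC alone, CPC plus benzoate, CPC plus citrate and the mouthwash in one run, ideally with the CPC-free vehicle. Concentrations must follow the product, with the same pH, saliva load and 30-second contact throughout.

Third, exposure must end promptly, so we will use size-exclusion spin columns. Virus recovery and leftover toxicity to the cells will tell me the measurable range for each solution.

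Fourth, I will calculate log10(control titer / treated titer), with controls passed through identical columns. If an addition shrinks the reduction by more than replicate variation, it antagonizes CPC. If CPC reaches the detection limit both with and without it, we need shorter contact or greater dilution before ruling that out.

Fifth, I will see whether the rebuilt mixture matches the mouthwash. Any remaining gap suggests another interaction or a CPC content different from the one stated.

On Friday I will report the formulation's value, explain that it probably underestimates CPC alone, and recommend this comparison. I cannot apply a correction factor, because the evidence is limited to small in vitro work on one strain, and the mechanism is less certain than the effect.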